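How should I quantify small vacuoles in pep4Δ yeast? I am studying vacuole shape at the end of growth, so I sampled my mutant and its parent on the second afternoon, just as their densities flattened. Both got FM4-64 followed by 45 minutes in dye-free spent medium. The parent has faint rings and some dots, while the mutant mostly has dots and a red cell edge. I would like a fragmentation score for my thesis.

Red edges and dots arise as FM4-64 moves from the plasma membrane through endosomes, so yours may simply be unfinished delivery. That journey takes about half an hour in log phase, but you should budget 3 hours in early stationary wild type. Even that often falls short for pep4Δ or atg15Δ. Before scoring fragmentation, restain and inspect each strain after 3, 4 and 5 hours. Use its first reliable time, with culture ages matched at imaging. Longer chases are unproven, so confirm rims in brightfield and rely on that if dots persist.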